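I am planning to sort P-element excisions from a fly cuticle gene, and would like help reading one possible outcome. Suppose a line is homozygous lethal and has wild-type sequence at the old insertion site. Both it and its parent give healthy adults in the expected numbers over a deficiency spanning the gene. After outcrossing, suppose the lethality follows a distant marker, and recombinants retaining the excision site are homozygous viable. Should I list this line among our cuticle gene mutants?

The telling detail is that the lethality maps away from your gene. The spanning deficiency complements it, and recombination separates it from the excision site.

A clean read alone would not have settled this. Lethal excisions with no transposon left can still be alleles of the target, and those from one insertion, at *acal*, can carry tiny indels 1–2 kb away. That concern applies when only the insertion site has been checked, or when the excision fails over a deficiency that its parent complements. Such a failure would call for keeping the line and sequencing the entire gene and flanks.

Your supposed crosses answer the question directly. The excision chromosome supports life when it supplies the only copy of the region, and flies homozygous for the excision site live once the distant segment is replaced. There is no reason to search the cuticle gene for the lethal lesion.

Record the line as an excision carrying an unrelated lethal mutation, and leave it off your allele list.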